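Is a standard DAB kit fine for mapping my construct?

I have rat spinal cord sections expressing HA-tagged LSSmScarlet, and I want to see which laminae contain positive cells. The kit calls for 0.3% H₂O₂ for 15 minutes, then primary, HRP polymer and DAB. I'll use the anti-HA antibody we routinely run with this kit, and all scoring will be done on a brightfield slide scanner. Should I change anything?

The standard kit protocol starts with a peroxide block, and its drawback is that even 0.3% for 15 minutes can completely quench LSSmScarlet. Anyone counting cells by the protein's own fluorescence should stain without that step.

Your readout, however, is DAB deposited through an antibody, and you already detect the HA epitope under these conditions. The tag marks the cells whether or not the protein still glows. Follow the kit unchanged, keep the block to suppress endogenous peroxidase, and include your usual no-primary control.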